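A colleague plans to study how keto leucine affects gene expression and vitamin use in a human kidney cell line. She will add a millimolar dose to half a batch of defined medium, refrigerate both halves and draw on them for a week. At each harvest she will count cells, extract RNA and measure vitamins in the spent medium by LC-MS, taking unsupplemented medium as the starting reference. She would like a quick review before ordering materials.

The plan needs a starting reference for each medium. Keto isoleucine can substantially lower riboflavin in refrigerated CHO medium without cells, and keto leucine can accelerate riboflavin breakdown in water. Her formulation is different, so a loss is something to anticipate and test for. If it occurs, the unsupplemented reference will exaggerate uptake by treated cells.

She should measure riboflavin in both cell-free halves immediately after mixing and after a week, keeping portions in foil and in ordinary light. Standard addition, which calibrates by spiking known amounts into each sample, will account for matrix effects.

If the halves agree throughout use, her comparison needs no riboflavin adjustment. If only the illuminated portions lose riboflavin, shielding is the first remedy to try. If wrapped portions lose it too, she can try adding keto leucine at the last moment or topping riboflavin up to the control level, then assay again. Any expression change that remains at matched riboflavin is independent of a shortage.

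I recommend proceeding once this check is done, with uptake calculated from each medium's measured starting concentration.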